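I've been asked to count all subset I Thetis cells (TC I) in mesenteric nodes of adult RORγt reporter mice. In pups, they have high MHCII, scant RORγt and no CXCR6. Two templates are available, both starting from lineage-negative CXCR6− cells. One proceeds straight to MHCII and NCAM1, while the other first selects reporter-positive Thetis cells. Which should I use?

The second makes a family's usual trait mandatory for its least typical member. Such rules shed real cases without showing the loss. I remember that peptide searches allowing only two uncut sites never even score the longer fragments from a hurried digest.

Dim TC I would be my unscored fragments, making adults seem poorer in these cells than they are. That remains a suspicion in adults, but at two weeks the reporter misses about 40–50%, most of which RORγt fate mapping also misses.

I'll take the first template and count MHCII-high NCAM1+ cells irrespective of RORγt. Because the age is different, I'll sort and sequence the reporter-negative ones before calling the whole gate TC I.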